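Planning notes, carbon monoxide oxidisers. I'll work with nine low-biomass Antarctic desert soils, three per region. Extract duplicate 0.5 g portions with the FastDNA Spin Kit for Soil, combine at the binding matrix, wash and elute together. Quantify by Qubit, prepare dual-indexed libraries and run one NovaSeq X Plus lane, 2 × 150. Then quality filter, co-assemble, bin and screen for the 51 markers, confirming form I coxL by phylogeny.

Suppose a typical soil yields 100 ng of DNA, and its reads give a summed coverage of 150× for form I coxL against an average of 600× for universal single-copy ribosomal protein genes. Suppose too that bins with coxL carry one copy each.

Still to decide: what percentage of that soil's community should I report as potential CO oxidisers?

Let's follow a cell from soil to tube. It may be dormant, then briefly wet, then broken by beads within minutes. It has no time to multiply, and its coxL gene is present whether or not it was consuming CO.

Its DNA then mixes with whatever the reagents contribute. That is typically picograms, and even a generous 1 ng would be only 1% of our 100 ng, shifting a 25% estimate by about a quarter of a percentage point. We would need tens of nanograms to change the picture, which is unlikely and would be obvious in an extraction blank.

Could we count our cell twice? Multiple coxL copies would inflate the estimate, but our bins carry one each, and phylogeny excludes the lookalike enzymes. Unbinned carriers would have to be both abundant and quite different to matter. With one coxL per carrier and one of each ribosomal marker per genome, the coverage ratio gives the fraction we want, already adjusted for gene length.

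We divide 150 by 600 and report about 25% of the bacterial and archaeal community as potential CO oxidisers, stating that this is a DNA-based estimate assuming one copy per genome.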